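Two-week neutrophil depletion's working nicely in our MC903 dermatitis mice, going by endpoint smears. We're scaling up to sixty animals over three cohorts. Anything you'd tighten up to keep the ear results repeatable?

Your setup sounds ready to scale, and smears are a sound check of neutrophil loss because they avoid the epitope masking that confounds Ly6G flow staining. I'd put most of the effort into consistent MC903 dosing and ear measurement.

Keep your working dose, typically 1 to 2 nmol per ear in ethanol, and buy enough of one lot for all three cohorts. Store tightly sealed, single-use aliquots in the dark at minus 20°C or colder, since evaporation changes the concentration. Apply the same volume to the same surfaces, and let it dry before returning each mouse. Use separately housed vehicle controls, because grooming and systemic effects can affect the opposite ear.

Have one blinded person measure thickness with a constant-force gauge, at the same spot and time of day, before dosing. Average two or three gentle readings, since repeated squeezing displaces edema, and analyze change from baseline. Weigh the mice at the same time, as MC903 can cause hypercalcemia and weight loss. Identify them by tail marks, because tags and punches inflame the ear.

Put every treatment group in each cohort of twenty, matched for age and sex, and mix depleted and isotype mice within cages. Reserve one antibody lot and keep the injection schedule fixed. Choose your primary endpoint and exclusion rules now, and account for cohort and cage in the analysis.

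The main gap is that endpoint blood doesn't tell you what happened earlier or in the skin. In the first cohort, add smears with total white counts around days 3 and 8, and check endpoint ears by H&E and MPO staining. If you're using rat 1A8, anti-rat antibodies can allow rebound in some mice after about a week. If you see that, a murinized version is worth piloting, though it can raise monocytes, which could mask or mimic an effect on thickness. With either antibody, compare monocytes per microliter of blood and per ear by flow against isotype mice. If they rise, confirm the ear result with a regimen that leaves them steady in your mice, such as rat 1A8 if it depletes well enough.

Finally, film scratching for thirty minutes at baseline and on a couple of fixed days. Neutrophils contribute to itch in this model, so thinner ears may partly reflect less scratching.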